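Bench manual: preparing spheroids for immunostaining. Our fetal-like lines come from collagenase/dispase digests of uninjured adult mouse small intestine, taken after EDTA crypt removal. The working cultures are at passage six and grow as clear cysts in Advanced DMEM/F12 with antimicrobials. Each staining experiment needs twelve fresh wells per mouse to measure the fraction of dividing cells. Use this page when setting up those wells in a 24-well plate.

Use ordinary domes. Freshly digested adult wall needs an hour of attachment on set Matrigel before being covered, because direct embedding often fails to start a culture. That requirement applies only to the first seeding, and these lines are already at passage six.

1. Harvest when the cysts are expanded but still clear, since darkening and shrinkage indicate a declining culture.
2. Break up the domes in cold basal medium, which softens the gel, and pipette the spheroids into fragments that can each regrow.
3. Spin at 300 × g for five minutes and remove the supernatant so that it does not dilute the new gel.
4. Mix the fragments directly into cold Matrigel and dispense equal domes to keep density comparable between wells.
5. Let the domes set at 37°C so they stay intact, then add 500 µL basal medium. Established lines need no added growth factors.
6. Feed every other day, and fix all experimental wells at the same age so that division rates are comparable. Replate the stocks every four to six days.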